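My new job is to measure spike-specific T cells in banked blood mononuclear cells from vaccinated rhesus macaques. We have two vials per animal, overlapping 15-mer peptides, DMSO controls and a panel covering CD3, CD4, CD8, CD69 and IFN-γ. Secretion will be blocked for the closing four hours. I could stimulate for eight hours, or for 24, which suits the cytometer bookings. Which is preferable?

Either way, a single readout will decide which cells belong to my population, and I haven't established who else displays it under these conditions. Supposedly private markers often turn out to be shared across lineages or stages, and the favoured cell type collects the credit. I remember a mouse line built to delete genes in D1 dopamine receptor neurons that can also strip the transcript from D2 neurons, possibly because it acts during development.

Here I'd be crediting peptide-specific cells with all the IFN-γ in the T cell gates, so any error should flatter the vaccine.

In human cultures, 24 hours lets IFN-γ from true responders recruit mucosal-associated invariant T (MAIT), γδ and NK cells, sometimes as most of the positives. These also turn on CD69, and stay quiet in DMSO, so neither correction removes them. For macaques I can only suspect as much. I'll choose eight hours, and first compare both durations in a few animals, adding a cross-reactive TCRγδ antibody and macaque MR1/5-OP-RU tetramer for MAIT cells. If I'm right, those lineages should contribute mainly at 24 hours. In any long culture, I'll exclude them from CD3+ cells before gating CD4 and CD8.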